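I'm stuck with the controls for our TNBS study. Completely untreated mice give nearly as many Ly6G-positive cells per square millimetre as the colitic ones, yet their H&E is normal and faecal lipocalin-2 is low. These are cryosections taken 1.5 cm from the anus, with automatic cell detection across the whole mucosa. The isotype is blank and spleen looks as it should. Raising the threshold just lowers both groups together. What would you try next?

I'd look at the detection overlay at 40x in an untreated mouse, because you're probably counting epithelial cells. Healthy distal colonocytes express Ly6G strongly. Neither the isotype nor spleen would reveal that, and raising the threshold won't separate them from neutrophils. Your H&E and lipocalin-2 suggest the controls themselves are fine.

- If the positives form rows along the surface and crypt tops, they are epithelial, and proximal colon should show few or none. Co-stain for E-cadherin or directly conjugated EpCAM and mask that compartment.
- If the signal lies on top of the cells, the primary may be binding mucus and the software assigning it to nearby nuclei. Exclude the lumen, titrate the antibody and reduce cell expansion to 1 or 2 µm.
- If detections have no visible staining, check the measured channel and turn off any per-image normalisation.

Try this on three mice per group, adding neutrophil elastase or MPO. Real neutrophils should carry both that marker and Ly6G, lack the epithelial marker, have ring or lobed nuclei, and be scarce in controls. Count lamina propria, ulcer beds and submucosa per millimetre of muscularis mucosae, since oedema inflates area. Score intraepithelial neutrophils and crypt abscesses separately by hand, and check a few fields against blinded manual counts. TNBS destroys epithelium as it recruits neutrophils, so the two changes could be cancelling out in your totals, and subtracting the untreated baseline won't work.

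If masking is unreliable in damaged tissue, use elastase or MPO with nuclear shape as your readout, keeping the same sampling level.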